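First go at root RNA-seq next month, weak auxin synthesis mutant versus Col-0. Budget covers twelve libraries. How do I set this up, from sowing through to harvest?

I'd run six biological replicates per genotype, since expression changes will probably be small.

- Use seed from parents grown together. Sterilise and stratify for three days at 4°C.
- Sow on nylon mesh over half-strength MS, 0.5% sucrose and 1% agar, pH 5.7, with both genotypes on every plate.
- Grow vertically at 22°C, around 100 µmol/m²/s, shuffling positions daily.
- Pilot long days against three dark days then four in continuous light, which can expose weak auxin defects, though mutants vary. Choose a schedule that separates the genotypes with tips still intact, since meristem degeneration would swamp the expression data.
- Sow three independent batches, each giving two replicates per genotype from separate plates, and include batch in the analysis.
- At day seven, cut and pool 50 to 100 roots per sample. Freeze in liquid nitrogen within two minutes, at the same time of day, alternating genotypes.

If the phenotype is meristematic, collect a few hundred 2 mm tips instead. Rehearse one harvest and extraction, aiming for 500 ng RNA and RIN above 8.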